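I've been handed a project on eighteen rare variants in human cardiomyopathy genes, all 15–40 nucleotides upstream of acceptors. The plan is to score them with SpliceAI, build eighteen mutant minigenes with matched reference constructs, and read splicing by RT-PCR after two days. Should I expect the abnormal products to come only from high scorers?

A score comes before the experiment, which makes me think of screens that throw out real but atypical cases unexamined. Counting only blue-green colonies on one Pseudomonas agar, for instance, misses most genuine P. aeruginosa from wastewater, because they are tinged brown.

My variants lie where branchpoints cluster. Branchpoint disruption can score as low as zero, so a SpliceAI shortlist would need separate selection by branchpoint overlap, plus a search for new acceptor dinucleotides between branchpoint and natural acceptor.

But that loss requires something to be rejected, and I have eighteen constructs for eighteen variants. A zero reaches the gel just as surely as the top score does, so there is nothing to rescue.

I expect that many will splice normally, and that any defects may include low scorers. I'll order the constructs as planned.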